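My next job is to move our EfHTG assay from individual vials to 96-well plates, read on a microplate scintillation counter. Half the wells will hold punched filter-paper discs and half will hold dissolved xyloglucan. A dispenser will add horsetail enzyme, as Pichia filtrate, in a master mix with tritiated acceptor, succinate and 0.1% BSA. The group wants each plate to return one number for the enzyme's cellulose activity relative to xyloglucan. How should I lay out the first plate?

I need two master mixes before I need a plate map. Changing the vessel and counter still leaves me with EfHTG acting on paper, where 0.1% albumin supports much less activity than a few percent does. The xyloglucan wells hardly respond to that difference. Copying the old recipe could give me beautifully repeatable numbers that make the enzyme look more reluctant to use cellulose than it need be.

I'll make one mix with 0.1% BSA and another with 3% (w/v), using the same filtrate. Each goes into three disc wells and three xyloglucan wells, with a heat-inactivated counterpart for every well. That takes 24 wells. All discs will come from the same sheet.

After blank subtraction, I'll work out disc activity over xyloglucan activity for each mix. Assuming only the discs improve, the second plate will be an albumin gradient, from which I'll pick the lowest concentration close to the maximum. That concentration will go into the dispenser for both halves of all later plates, and the export template will print it next to the ratio.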